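A test timed for rapid responders will label slow responders as failures, because the two are indistinguishable until the slow ones have had time to act.

Morpholinos illustrate this. These synthetic molecules alter RNA splicing, usually within days in cell monolayers. In mature retinal organoids, small tissues grown from stem cells, the effect can keep rising for a month, possibly owing to slow uptake and RNA replacement. Keeping the monolayer timetable gets working molecules discarded.

The transferable point is that a schedule carries assumptions about speed from the system where it was devised.

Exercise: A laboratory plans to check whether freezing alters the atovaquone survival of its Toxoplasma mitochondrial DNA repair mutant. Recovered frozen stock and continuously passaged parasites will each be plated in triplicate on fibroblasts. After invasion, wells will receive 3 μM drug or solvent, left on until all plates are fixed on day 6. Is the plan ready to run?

Solution: Day 6 is inherited from freely growing parasites, as the early harvest is inherited from monolayers. The treated mutant corresponds to the slowly responding organoid. Its survival may be underestimated, and two sets of empty wells could be taken as proof that freezing changes nothing. The plan needs revision.

Such a mutant can live through continuous atovaquone while growing too little to form plaques by days 5–7. Keep the drug addition and exposure as planned, but put solvent wells on separate plates and fix only those on day 6. Check spare treated plates at high magnification for healthy vacuoles. Leave the main treated plates undisturbed, fix both stocks at about day 12, and include small plaques. Calculate survival as 100 × treated plaques / solvent plaques, reporting both fixation dates.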